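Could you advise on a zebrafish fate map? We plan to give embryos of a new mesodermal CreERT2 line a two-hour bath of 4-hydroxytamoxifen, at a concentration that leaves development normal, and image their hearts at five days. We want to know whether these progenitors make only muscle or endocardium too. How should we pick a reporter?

Drug toxicity needn't trouble you at that concentration. The word "only" is harder, because it assumes that your marker accounts for the entire population. Members that go unmarked get counted as something else. Soon after a mouse heart attack, for instance, a reporter of fibroblast activation misses most activated cells, probably because it lags behind the protein.

Your short bath could leave many progenitors unswitched, so that glowing muscle beside dark endocardium falsely suggests a restricted fate.

In mice given one Wnt2-CreERT2 pulse, even reporters at the same locus can differ over tenfold, with dim R26R-EYFP revealing descendants that bright mTmG misses. For your fish this is only a suspicion, so test two reporter lines in the same bath, across several clutches, with drug-free controls. Count labelled cells and their endocardial share. Choose the line that marks more cells, and report empty endocardium as "labelling not detected".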